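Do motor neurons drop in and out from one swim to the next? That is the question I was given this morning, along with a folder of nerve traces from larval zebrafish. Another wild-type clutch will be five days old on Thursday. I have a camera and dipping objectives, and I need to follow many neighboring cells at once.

I need broad coverage without losing the nerves. Soaking skinned but otherwise intact muscle in AM indicator should provide both, apparently because motor axons collect the dye. Carving down to the cord would endanger those axons and might bring interneurons into my counts.

On Thursday, then, I anesthetize in 0.02% tricaine and lift just the midbody skin, left and right. My bath is 50 µg Calcium Green-1 AM taken up in 20 µL Pluronic F-127:DMSO (1:4), diluted 1:50 in Ringer's. I set the timer for sixty minutes, cover the dish and resist stopping early, since dim somata would be easy to miss. Thorough washing, 0.1 mM α-bungarotoxin and tricaine washout precede paired nerve recording and 20 Hz imaging.

Eight or nine of every ten nearby motor neurons ought to show up. Sensory cells should take little dye, and off-target cells should make up around a twentieth of those labeled. I hold these figures loosely, as they depend on a little validation with Rhod-2 as a surrogate. I can check by comparing Rhod-2 with motor neuron GFP. If about a third of my cells stay quiet in an episode, I needn't blame the loading.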